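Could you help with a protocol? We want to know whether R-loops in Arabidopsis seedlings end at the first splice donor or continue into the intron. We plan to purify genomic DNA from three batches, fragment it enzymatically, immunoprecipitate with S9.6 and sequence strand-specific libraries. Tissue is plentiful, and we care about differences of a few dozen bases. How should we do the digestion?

You will be taking the place where an enzyme cuts as the edge of a structure, and then using that same structure to retrieve the fragment. An enzyme that cuts too far away reports its own preferred sites. One that cuts within the structure moves the edge and may destroy your means of recovery.

Here the structure is the RNA–DNA hybrid. Restriction enzymes leave flanking DNA attached, so a loop ending in the exon could appear to enter the intron. S1 nuclease looks like the cure because it cuts readily opposite nicks, but it misplaces boundaries and gives less faithful strand-specific maps. It may attack the hybrid, although that is unproven.

Use mung bean nuclease, which removes the displaced strand and cuts the junction while leaving hybrids largely intact. Digest with 5 U in 100 µl overnight at 37 °C, a dose established for the TaKaRa enzyme. Purify with phenol-chloroform, sonicate to about 250 bp, immunoprecipitate and prepare a single-stranded DNA library. Confirm that RNase H pretreatment erases the signal. Since sonication adds random ends, call boundaries from pileups of read starts, and compare those positions, which are averages across cells, with your splice donors.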